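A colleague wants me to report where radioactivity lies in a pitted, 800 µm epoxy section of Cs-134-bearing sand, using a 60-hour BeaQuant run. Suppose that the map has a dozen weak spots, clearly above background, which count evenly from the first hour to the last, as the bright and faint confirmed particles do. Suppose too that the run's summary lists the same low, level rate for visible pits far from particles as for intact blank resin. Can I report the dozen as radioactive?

A thick, pitted mount would ordinarily slow me down. On this instrument, air pockets at the surface of thick epoxy give weak false hotspots, which on average gain counts for several hours and then reach a plateau. That is the reason for polishing to below about 100 µm, and for comparing uncertain spots with confirmed particles before believing them.

But the comparison I would want is already in the summary. The pits count no higher than intact resin in this very run, so they aren't producing hotspots here, whatever makes them do so elsewhere. The dozen spots also behave like the confirmed particles. They show neither the early growth expected of pockets nor the decline expected of dust and electronic artifacts. Repolishing and spending another 60 hours would address a problem that this run doesn't have.

So I can do the ordinary analysis.

First, I'll draw a region around each spot and record its area and total counts.

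Second, I'll take the counts per unit area in the intact blank and multiply by each region's area to get its expected background.

Third, I'll subtract that background and divide by 60 to get net counts per hour, attaching the usual counting uncertainty.

Fourth, I'll apply our normal detection threshold and mark each position on the section image, so that my colleague can find it again.

Fifth, I'll put the pit and blank rates beside the results, since a reader who sees the thickness will want to know why I trust weak signals.

The request is for the locations of radioactivity, so I don't have to decide whether each is a discrete particle or cesium sorbed on a mineral. Either is real activity. I'll keep the section as it is and report all twelve spots as radioactive.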